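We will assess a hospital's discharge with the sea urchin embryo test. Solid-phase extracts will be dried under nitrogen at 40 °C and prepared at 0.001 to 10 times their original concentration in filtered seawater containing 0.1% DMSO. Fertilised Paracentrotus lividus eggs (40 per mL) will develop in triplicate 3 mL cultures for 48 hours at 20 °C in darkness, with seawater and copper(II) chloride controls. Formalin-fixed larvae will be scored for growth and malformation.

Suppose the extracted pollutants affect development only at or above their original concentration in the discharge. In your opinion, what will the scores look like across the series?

If I imagine this test misleading us while the seawater and copper controls both behave, my first suspect is the DMSO, because neither control is described as containing it. Could solvent damage be blamed on the discharge? It would have to impair development at 0.1%, a level routinely used with sea urchin embryos and generally well tolerated. The series also provides its own check. With DMSO constant throughout, solvent toxicity would affect even the 0.001-fold cultures, and it couldn't by itself create a response that rises with extract concentration. A matched solvent control is a cheap addition, but I wouldn't expect it to differ from seawater.

Working further back, I reach extraction and drying, which those controls can't see either. Volatile compounds may evaporate, and salts and very polar substances may pass through the sorbent, so the extract could understate the toxicity of the whole discharge. Your supposition concerns the extracted pollutants, though. Moderate losses of those could weaken a borderline response at the nominal original concentration, but if the threshold lies near that level, roughly 90% would have to disappear to erase the response at tenfold. That seems unlikely for retained, nonvolatile compounds dried gently at 40 °C.

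I therefore expect flat, control-like scores from 0.001-fold through the dilutions below the original concentration, with mostly normal four-armed plutei and only background malformation. Effects should begin at around the original concentration, or somewhat above it if recovery is incomplete, and be strongest at tenfold, with shorter larvae and more skeletal abnormalities or developmental arrest. The information given doesn't fix how severe that top response will be. Seawater controls should develop normally, while effective copper doses should stunt and deform the larvae.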